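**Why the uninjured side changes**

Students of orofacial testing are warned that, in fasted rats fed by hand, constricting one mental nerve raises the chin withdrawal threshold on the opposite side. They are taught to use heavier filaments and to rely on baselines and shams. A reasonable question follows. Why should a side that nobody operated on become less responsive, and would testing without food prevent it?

In male Sprague–Dawley rats tested this way, the uninjured side's threshold roughly doubles by three weeks while the injured side's stays stable, mimicking hypersensitivity. The cause is unsettled. Food reward may engage descending pain inhibition that works less well on the injured side, although reward alone is insufficient, since rewarded shams stay stable. Alternatively, constriction may dull both sides while true hypersensitivity masks this on the injured one. Removing food therefore might not help.

Baselines and shams reveal which side moved under either explanation. Use filaments reaching 40 g, because thresholds lie near or above 15 g, and judge each side against both references.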